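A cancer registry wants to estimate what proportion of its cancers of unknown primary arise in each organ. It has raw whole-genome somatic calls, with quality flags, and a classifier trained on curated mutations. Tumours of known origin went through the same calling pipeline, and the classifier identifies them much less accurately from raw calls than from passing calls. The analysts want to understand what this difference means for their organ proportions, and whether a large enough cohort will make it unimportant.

Begin with how a call set forms. A tumour contributes T real mutations with spectrum t. The pipeline adds D scattered errors with spectrum d, and possibly A systematic errors with spectrum a. After normalisation, the model sees

x = (Tt + Dd + Aa) / N, where N = T + D + A.

The distortion is therefore

x − t = (D/N)(d − t) + (A/N)(a − t).

Because d is spread over many classes, the first term mostly flattens the true peaks while leaving them recognisable. Because a is concentrated, the second creates a new peak and shrinks the real ones. That peak recurs across tumours, so a larger cohort will not average away the resulting bias in organ proportions. These calls also have positions, which distort regional density.

Setting A to zero could thus repair most of the damage with D untouched. This suggests the procedure.

1. On tumours of known origin, with some held back, measure raw accuracy U and filtered accuracy F. Fix the model and average over any subsampling.
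2. Locate a by comparing the 96-class spectra of failed, passing and training calls within tumour types. Rank the excesses shared by unrelated types.
3. Inspect the flanking sequence of the leaders, especially single-base runs.
4. Remove each candidate alone, using flags or context to preserve T, and measure accuracy R. Its share of the loss is (R − U)/(F − U).
5. Confirm it in the held-back tumours against an equally large removal of other failed calls. If none dominates, remove candidates cumulatively.
6. Compare predicted organ proportions before and after removal to see which organs the artefact inflates.

A share near four-fifths is possible, but the evidence is slim and this mechanism is plausible rather than proven. Errors spanning many classes, such as germline contamination, need not behave this way.

Since D remains after targeted removal, the registry should calculate its final proportions from fully filtered calls and assess the remaining misclassification separately.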